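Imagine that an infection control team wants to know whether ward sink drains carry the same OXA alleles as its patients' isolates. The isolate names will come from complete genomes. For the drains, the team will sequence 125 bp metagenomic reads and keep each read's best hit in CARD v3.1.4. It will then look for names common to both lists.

Before comparing these lists, ask what a name on each one means. The patient's name describes a whole gene. The drain's name describes a fragment that may fit several references equally well, with all but one discarded.

Take OXA-4. This release also contains two shortened copies of it, called OXA-33 and OXA-140. Reads that assemble into OXA-4 go mainly to those two and to OXA-31. If the search software settles ties in favour of shorter entries, that could account for their prominence. Either way, you could declare that a drain has three alleles absent from patients and overlook the one they share.

So first align the references you hit against their family. Look at lengths as well as identities, and trace every short entry to the complete alleles containing it. Do this for other OXA groups too, without presuming that they have the same trouble.

Next, assemble each drain separately and compare complete genes with the references, checking coverage and the next-best matches. I can't promise you an accuracy gain over top hits, but you can get a whole gene to set beside the isolate's. Searching again with ties retained will show you the ambiguity, though it won't pick the allele.

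What if no complete gene emerges? Then the traced name is a hypothesis to test. Simulate 125 bp reads from OXA-4 and, separately, from each close relative, including OXA-1 and OXA-31. Put them through the same pipeline. If OXA-4 produces the short labels and the others don't, try pooling those entries under OXA-4, counting reads once and recording which labels you pooled. Keep that candidate even if its own hits are few and OXA-1 is more familiar. And don't pool everything related: OXA-5 and OXA-129, roughly 94% identical, can both assemble from a sample.

For this team, call an allele shared only when a complete drain gene or reads across its distinguishing positions support it. Report the remaining matches by family, with any candidate that passed the simulation alongside.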